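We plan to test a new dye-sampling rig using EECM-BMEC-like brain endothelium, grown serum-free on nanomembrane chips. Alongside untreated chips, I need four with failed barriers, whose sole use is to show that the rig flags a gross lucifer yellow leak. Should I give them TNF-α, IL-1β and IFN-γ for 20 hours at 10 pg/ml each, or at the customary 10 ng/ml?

The customary dose is far beyond what these cells tolerate, and that usually matters because dying cells can imitate a specific effect. In cultured sensory neurons, for instance, a protein fragment used to block axon regrowth also reduces survival over days, inflating the apparent block. Your monolayers lose cells at only 50 to 100 pg/ml each, so a leak at nanogram doses couldn't be attributed to regulated opening of junctions.

You aren't attributing it to anything, though. Dye that passes where cells have vanished tests the rig perfectly well, so the injury can't change your answer. At 10 pg/ml, barriers stay tight or become only mildly leaky, which makes a poor control for gross failure.

Use 10 ng/ml, collect dye for an hour from treated and untreated chips, and see whether the rig separates them.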